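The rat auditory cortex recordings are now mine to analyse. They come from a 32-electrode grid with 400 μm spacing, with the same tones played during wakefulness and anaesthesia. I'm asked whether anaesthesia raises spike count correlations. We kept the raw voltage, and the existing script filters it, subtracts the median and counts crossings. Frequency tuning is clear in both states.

Tuning can't tell me whether leftover background is pushing electrodes over threshold together. That would inflate correlations, perhaps differently in each state, so detection needs spatially whitened voltage.

For each state, I'll decompose the preprocessed channel covariance into EΛEᵀ and apply E(Λ + εI)^(−1/2)Eᵀ, keeping ε small. That pass locates events above 3σ. I'll recalculate the original covariance without them, whiten everything with the updated matrix, and try a −6σ threshold.

I can't assume this helps in rats, so I'll compare rates and ±0.5 ms coincidences before and after.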